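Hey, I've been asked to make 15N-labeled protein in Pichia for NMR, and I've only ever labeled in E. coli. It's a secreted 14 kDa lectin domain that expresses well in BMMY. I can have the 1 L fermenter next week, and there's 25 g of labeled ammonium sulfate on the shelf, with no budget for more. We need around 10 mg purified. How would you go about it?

I'd run a modest 500 mL fermentation in defined medium, with your ammonium sulfate as the only nitrogen source and KOH for pH control. The usual ammonia, yeast extract and peptone would all dilute the label. Your 25 g supports only about 60 g of dry cells, so keep the density down.

1. This week, test expression in unlabeled buffered minimal medium and purify the product, since BMMY yields may not carry over. You need about 40 mg/L at 50% recovery. Check the mass for glycosylation and ragged ends.

2. Grow a 25 to 50 mL seed in 100 mM potassium phosphate at pH 6, 1% glycerol, 0.4 mg/L biotin, 5 g/L labeled salt and 0.34% YNB without amino acids or ammonium sulfate. Check the bottle, because ordinary YNB contains ammonium sulfate.

3. Prepare FM22 medium, which is based on potassium phosphate, with 4% glycerol, trace salts and biotin. Replace its ammonium sulfate with 8 g of labeled salt, filter sterilized. Run at 28 to 30 °C, pH 5 and at least 30% DO.

4. After the DO spike, feed glycerol to about 120 to 150 g/L wet weight.

5. Induce at 25 °C and pH 5.5 to 6, raising methanol from about 1 to 4 mL/L/h as the cells adapt, or less for a MutS strain. Add another 12 g of label in portions over 48 to 72 hours. Use an ammonium kit to stay above roughly 30 mM, since starvation promotes proteolysis.

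6. Run daily gels and harvest when the band plateaus. Desalt before ion exchange, because potassium sulfate builds up, and confirm incorporation by intact mass. Dialyze thoroughly if you elute with sugar, and watch for yeast mannan copurifying if your lectin binds mannose.

That leaves nearly 5 g for top-ups or a rescue culture. If the trial gives 10 mg purified per liter or better, I'd skip the fermenter and label 2 L in baffled flasks at 5 g/L in both growth and induction media.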